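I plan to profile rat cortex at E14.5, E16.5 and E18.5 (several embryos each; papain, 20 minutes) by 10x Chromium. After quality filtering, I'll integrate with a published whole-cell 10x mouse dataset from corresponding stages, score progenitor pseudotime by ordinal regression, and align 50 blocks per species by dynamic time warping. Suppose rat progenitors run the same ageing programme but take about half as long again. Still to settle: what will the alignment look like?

The alignment should be a continuous, ordered path that bends away from the diagonal, with rat blocks matching progressively younger mouse blocks. With rat on the horizontal axis, the slope should be roughly two-thirds, so about three rat blocks cover the ground of two mouse blocks.

I am taking corresponding stages to mean the same days after the onset of neurogenesis, so mouse E12.5, E14.5 and E16.5. Four rat days then cover about 2.7 mouse days of ageing. Rat E16.5 should resemble mouse at roughly E13.8, and rat E18.5 should resemble mouse at roughly E15.2. If blocks are spread fairly evenly over time, rat block 50 will best match somewhere around mouse block 33. The oldest mouse blocks will lack a close rat partner. If the algorithm forces the endpoints to meet, they will pile onto the last rat blocks as a vertical run, whereas an open-ended alignment will leave them unmatched.

Could using one outside mouse study create this pattern? Both datasets are whole-cell 10x, and differences in dissociation or chemistry should affect all ages within a dataset similarly. That mostly raises the overall distance between species, without making the match slip steadily with age. A different convention for dating embryos would shift the path by about half a day throughout, whereas the expected lag grows to about 1.3 days. To mimic or erase that, the error would have to grow across stages and follow the ageing genes, and nothing here suggests that it does. The exact slope will be approximate with three ages, but the shape should hold.

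Because the programme is shared, early and late genes should turn over in the same order in both species, with the rat transitions spread across more blocks.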